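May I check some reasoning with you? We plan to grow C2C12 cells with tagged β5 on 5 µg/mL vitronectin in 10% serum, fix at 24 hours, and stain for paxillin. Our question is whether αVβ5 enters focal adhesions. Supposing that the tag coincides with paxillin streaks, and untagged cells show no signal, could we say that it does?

A short culture on a receptor's own ligand can mislead when the structure sought assembles much later than the first attachments. That happens with large αVβ5 networks, which take about ten days on vitronectin but, for unknown reasons, one to three on fibrillar collagen I. Being mostly clathrin-free, they also need integrin and stonin1 to identify them.

Your cells will probably lack those networks, but you're asking about focal adhesions, which are present on vitronectin by one day. Networks contain no paxillin, so their presence or absence can't change your answer.

Yes, that overlap would show that the tagged integrin enters focal adhesions. Keep the vitronectin at 5 µg/mL, fix at 24 hours, and measure β5 within the paxillin outlines as planned.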